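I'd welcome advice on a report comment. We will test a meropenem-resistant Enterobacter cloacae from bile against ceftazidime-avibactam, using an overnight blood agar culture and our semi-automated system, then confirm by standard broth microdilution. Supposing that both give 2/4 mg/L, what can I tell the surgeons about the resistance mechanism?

You would be working out which enzymes a cell owns from how it grows in a test medium. When that medium stints on something an enzyme requires, the enzyme can go unnoticed, however often you test.

Here the requirement is zinc. Both media can apparently supply too little for some metallo-β-lactamase (MBL) producers to show resistance, so you might endorse avibactam against an enzyme that it cannot inhibit.

Even two susceptible results don't exclude an MBL. List KPC, OXA-48-like enzymes, and ESBL or AmpC with porin loss as likelier, and write "MBL less likely, not excluded". Recommend PCR or a lateral flow assay covering NDM, VIM and IMP before treatment with this drug starts. If either is positive, tell the surgeons that the susceptible result is unreliable and the response to treatment uncertain. Then check activity by EDTA-modified carbapenem inactivation before blaming zinc, since PCR also detects broken genes.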